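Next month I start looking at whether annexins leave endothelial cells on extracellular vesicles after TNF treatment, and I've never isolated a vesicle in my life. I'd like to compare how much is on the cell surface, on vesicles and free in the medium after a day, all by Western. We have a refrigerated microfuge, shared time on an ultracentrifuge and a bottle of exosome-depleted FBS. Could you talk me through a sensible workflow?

I'd take all three fractions from the same dish, using differential centrifugation for vesicles and an EDTA wash for the surface. Start with one or two confluent 15 cm dishes per condition. Rinse, then add 10 ng/mL TNF or vehicle for 24 hours in medium with 1 to 2% depleted FBS. Process unconditioned medium too, since depleted serum can still contribute bovine annexins.

Collect the medium and put the cells on ice. Rinse with calcium-containing buffer, then elute surface annexins with 2 to 5 mM EDTA in calcium-free saline for five to ten minutes. Spin out any detached cells from the eluate and lyse the monolayer. This recovers the calcium-dependent pool, so use surface biotinylation if you also want EDTA-resistant annexin or the cells lift.

Spin the fresh medium at 4°C, at 300 g for 10 minutes and 2,000 g for 20 minutes to clear cells and debris. Then pellet large vesicles at 10,000 g for 30 minutes and small ones at 100,000 g for 90 minutes. Wash both in HEPES saline with about 2 mM calcium, because EDTA or calcium-free PBS can strip annexins off. Mark where the pellets should be, as they're often invisible, and dissolve each in 30 to 50 µL of sample buffer.

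The final supernatant is your free fraction. Concentrate it with a 10 kDa filter, and the eluate with TCA. If albumin distorts the lanes, immunoprecipitate the annexin or go serum-free if the cells tolerate it.

For annexin A2, use a C-terminal antibody and count both the 36 kDa band and any near 33 kDa. Plasmin and a chymotrypsin-like activity, probably from serum, can each clip the surface protein's N-terminus, even in low serum. If you need it intact, try 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin throughout treatment, as either alone can leave fragments, and check that they work in your cells. Keep inhibitor-free dishes for your main comparison, because blocking plasmin may itself increase annexin A2 release on vesicles.

Load known proportions of each fraction and normalize to cell number, since equal protein loading can hide changes in release. Blot for CD9 or CD63 (nonreducing) and TSG101 as vesicle markers, calnexin for debris, and GAPDH for leakage into the eluate. Above all, measure LDH release and cleaved caspase-3, because dying cells shed annexins and can mimic your result. If death rises, shorten treatment to six to eight hours. Do one pilot first to check yield.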